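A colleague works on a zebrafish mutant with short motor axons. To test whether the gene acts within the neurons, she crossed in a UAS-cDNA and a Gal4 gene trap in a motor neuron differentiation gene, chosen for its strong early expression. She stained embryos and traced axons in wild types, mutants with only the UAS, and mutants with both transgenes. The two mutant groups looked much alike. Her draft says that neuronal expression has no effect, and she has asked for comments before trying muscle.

The draft's conclusion needs one more group, namely mutants carrying Gal4 without the cDNA. A gene trap often interrupts its host transcript, and this host helps build the very cells being measured. Carriers may swim normally while mutant carriers grow even shorter axons than other mutants. The cDNA could then add substantial length and merely bring them level with the UAS-only fish. That control addresses leaky expression but leaves the trap untested.

I recommend this sequence.

First, confirm where the trap lies and whether homozygotes survive. Handle the line as an additional mutation in the cross.

Second, collect stage-matched wild types (W), homozygous mutants with one trap copy (D), and their mutant siblings with one trap copy and one UAS-cDNA copy (R). Keep the trap chromosome, any reporter and the staining identical in D and R. Trace the same segments and average within each embryo.

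Third, and most importantly, calculate the recovered length as the difference in means, R − D, with its confidence interval. The share of the deficit recovered is (R − D)/(W − D). If recovery is incomplete, it might represent only reversal of the trap's contribution, and the paper should say so.

Fourth, if clutches allow, measure mutants with neither transgene (M). Nobody yet knows whether this trap affects this mutant, and D − M will show it. A tight interval around zero would justify a baseline without Gal4. Compare UAS-only mutants with M for leak, and examine otherwise wild-type trap carriers for an independent effect. Assigning any difference to host gene dosage, as opposed to Gal4 or a linked variant, would take a separate allele.

Finally, confirm any rescue with another motor neuron driver whose expression elsewhere, particularly in muscle, has been checked.

Meanwhile, the sentence should read that axons did not regain normal length. A neuronal role remains open.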